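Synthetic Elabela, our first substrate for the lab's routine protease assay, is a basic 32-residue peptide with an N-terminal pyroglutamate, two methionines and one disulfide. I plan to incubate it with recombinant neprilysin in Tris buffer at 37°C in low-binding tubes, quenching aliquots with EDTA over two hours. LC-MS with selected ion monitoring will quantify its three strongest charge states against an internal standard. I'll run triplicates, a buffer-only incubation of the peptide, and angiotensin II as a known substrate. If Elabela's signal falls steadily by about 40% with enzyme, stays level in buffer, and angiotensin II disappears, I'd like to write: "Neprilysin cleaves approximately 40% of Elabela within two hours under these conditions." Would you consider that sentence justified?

I would be measuring loss of intact Elabela, whereas the sentence claims cleavage by a particular enzyme. I need to see what else could lower that signal.

A basic peptide can stick to tubes, but the level buffer control argues against that. Ion suppression or a shift in charge states from adding enzyme should be roughly constant across time points, and I have an internal standard and three charge states. Simple binding to a catalytic amount of enzyme could not remove 40% either.

Chemical modification is harder to dismiss. Methionine oxidation adds 16 Da, moving uncut peptide out of my monitored windows, and disulfide exchange could also remove it. The buffer control excludes spontaneous changes, but it lacks whatever comes with the enzyme stock. Trace oxidants, metals or thiols could therefore give a steady, apparently enzyme-dependent decline. Monitoring only the parent ions cannot distinguish that from hydrolysis.

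Even if the peptide is cut, is neprilysin responsible? Angiotensin II disappearing shows that the preparation is active, but says nothing about its purity. Neprilysin generally favors shorter peptides, so slow cleavage of this one is plausible, but a peptide rich in basic residues is also a good target for a trace contaminating protease. Using EDTA as the quench does not test which enzyme acted.

Both gaps bear directly on the wording, and both are cheap to close. For now I would write, "Intact Elabela signal fell by approximately 40% over two hours with the recombinant neprilysin preparation." I would adopt the stronger sentence once full-scan LC-MS of the aliquots shows accumulating fragments without appreciable modified full-length peptide, and a parallel incubation with the neprilysin inhibitor thiorphan prevents the loss.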